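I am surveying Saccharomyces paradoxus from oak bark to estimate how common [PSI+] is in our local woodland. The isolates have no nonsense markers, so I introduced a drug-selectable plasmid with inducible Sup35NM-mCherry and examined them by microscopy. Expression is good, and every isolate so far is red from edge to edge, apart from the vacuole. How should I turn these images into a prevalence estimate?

Reporting a prevalence of zero could count real carriers as prion-free. In S. cerevisiae, this fusion usually appears diffuse even when [PSI+] is present, probably because its breakdown products remain soluble and fluorescent. I cannot say that your species behaves identically, so leave the isolates unclassified until you have checked.

Rebuild the plasmid with GFP or TagRFP-T as the tag. Before repeating the survey, establish that it reveals foci in a known [PSI+] strain, ideally of your species. An S. cerevisiae positive checks the construct but leaves its behavior in S. paradoxus uncertain.

Use the briefest induction that makes those foci clear, and include that strain and a [psi-][pin-] control in every batch. Reject negative calls from any batch whose positive looks diffuse. Compare each isolate's share of cells with foci against the controls, setting aside rings and rods as possible new aggregates.

Since you lack markers, confirm calls by testing for SDS-resistant Sup35 with semi-denaturing agarose electrophoresis, including apparent negatives. Then divide confirmed positives by all isolates whose status you resolved.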